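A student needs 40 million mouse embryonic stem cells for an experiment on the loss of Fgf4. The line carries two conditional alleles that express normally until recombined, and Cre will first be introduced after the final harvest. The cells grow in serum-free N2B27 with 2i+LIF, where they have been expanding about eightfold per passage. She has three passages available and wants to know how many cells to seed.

A hasty calculation would treat these cells as knockouts and budget for a slowdown there is no reason to expect. Fgf4-null cells can grow severely more slowly in prolonged serum-free 2i+LIF, despite MEK already being inhibited. They are therefore maintained with 10% fetal bovine serum, which is withdrawn at least a day before use. Here, however, Cre arrives after the harvest. The cells make FGF4 throughout the expansion, so the usual medium and calculation apply.

Each passage gives two counts, the number seeded and the number harvested. Call harvested divided by seeded F. Starting from S cells, one passage yields S × F. Replating all of them yields S × F², and after k passages at a steady rate the total is S × F^k.

Reaching a target N therefore requires S ≥ N/F^k. Here that is 40,000,000/8³, or 78,125 cells.

She should seed about 100,000 to cover handling losses, keep the culture serum-free and count at each split as usual.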